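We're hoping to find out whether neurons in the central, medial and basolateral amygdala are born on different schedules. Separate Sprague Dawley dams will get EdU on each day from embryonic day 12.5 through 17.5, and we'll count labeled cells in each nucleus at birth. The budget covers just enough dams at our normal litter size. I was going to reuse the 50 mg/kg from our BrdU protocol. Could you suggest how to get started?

Inject each dam once with 25 mg/kg instead. That separates neuronal populations by injection day with little effect on litter size. Higher EdU doses mean fewer newborns, which your budget can't absorb.

Treat two or three dams first, compare their live births with untreated records, and stain one pup from each. If regions born on the injection day look faint, improve the detection, starting with fresh click buffer, before considering more EdU. If litters are normal and nuclei are easily counted, complete all six time points at 25 mg/kg.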